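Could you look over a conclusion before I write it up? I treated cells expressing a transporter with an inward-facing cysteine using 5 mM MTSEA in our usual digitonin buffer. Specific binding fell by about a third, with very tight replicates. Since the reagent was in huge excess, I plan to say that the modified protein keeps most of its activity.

Hold that sentence until you know how much protein reacted. Fully disabling a third of the transporters looks the same as mildly impairing all of them. Excess MTSEA in the bath does not guarantee enough inside, and incomplete permeabilization can be highly reproducible.

The decisive experiment varies detergent and reagent together.

1. Prepare digitonin doses from zero to beyond 25 μg/mL. At each, apply 1 μM to 5 mM MTSEA for five minutes.
2. Wash, measure specific binding, and divide by the value for reagent-free cells at the same digitonin dose. Do not use uptake, which collapses in permeabilized cells.
3. Select the lowest dose at which inhibition reaches its maximum, provided the reagent-free cells still show clear membrane binding.
4. At that dose, check that the parent construct lacking the cysteine reacts much more slowly.

If inhibition deepens as digitonin rises, your original figure was limited by access. You can argue for residual activity only if inhibition levels off short of completion with both detergent and reagent.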